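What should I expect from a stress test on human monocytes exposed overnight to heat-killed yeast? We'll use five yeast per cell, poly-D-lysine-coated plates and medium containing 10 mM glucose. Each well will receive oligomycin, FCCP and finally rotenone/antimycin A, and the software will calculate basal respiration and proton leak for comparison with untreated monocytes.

Part of your result will depend on timing. The software measures the unwanted part of the signal after the cells have been strongly perturbed, then removes that amount from readings made before the perturbation. Anything the perturbation adds to it is mistakenly taken out of the signal you want.

For you, the unwanted part is the oxygen consumption left after rotenone/antimycin A. In macrophages carrying a heavy mycobacterial load, giving FCCP beforehand can leave this higher than the starting rate, probably because of an oxidative burst. Basal respiration and leak then turn negative. I can only suspect the same of yeast-treated monocytes, and I can't predict their true response. But if it happens, expect both values to read too low, suggesting mitochondrial impairment or hiding a real increase, even if they stay positive.

Those two values would then need a background from matched wells never exposed to FCCP, so run a pilot. Divide both treated and untreated cells into two sets of six or more wells on one plate, and replace FCCP with vehicle in one set. Compare the final rates on the traces. If they match, keep the software's calculation. If the FCCP wells finish higher, take each condition's mean post-inhibitor minimum from its vehicle wells, and subtract it from that condition's last baseline and oligomycin minimum.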